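An epitope tag is meant to make a protein easy to find by giving antibodies a handle. But put three copies of the HA tag on the end of human TRPM2, an ion channel, and its currents shrink sharply. The channel still reaches the cell surface, where the tag probably interferes with a region needed for opening.

The wider difficulty is that equipping a molecule for observation can change how strongly it reacts, with little outward sign.

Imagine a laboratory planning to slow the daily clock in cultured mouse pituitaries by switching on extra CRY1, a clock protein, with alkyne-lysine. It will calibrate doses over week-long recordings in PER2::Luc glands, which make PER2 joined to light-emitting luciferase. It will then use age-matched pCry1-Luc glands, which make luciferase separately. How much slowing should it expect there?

Once again, the handle is fixed to the machinery. PER2 binds CRY1, and luciferase might disturb that partnership as the HA copies seem to disturb the channel. A clock that ticks normally, like a channel in the right place, has yet to show how it responds when pushed. The calibration could undersell every dose and write off the lowest altogether.

In slices of the brain's master clock, the two lines give different answers, though the evidence is limited and the explanation unproven. Added CRY1 lengthens the cycle up to twice as much in pCry1-Luc at 5–10 mM alkyne-lysine. At 1 mM, seemingly useless in PER2::Luc, it adds nearly an hour. For pituitary, a stronger response is therefore something to suspect and test. The laboratory should compare vehicle, 1, 5 and 10 mM in both lines, delivering CRY1 with the same virus batch, before discarding any dose.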